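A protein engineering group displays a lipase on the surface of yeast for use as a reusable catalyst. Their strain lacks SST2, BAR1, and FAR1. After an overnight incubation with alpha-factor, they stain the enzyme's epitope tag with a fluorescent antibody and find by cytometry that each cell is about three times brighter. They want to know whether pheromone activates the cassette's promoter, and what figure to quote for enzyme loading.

**1. What produces the staining signal?**

Antibody binding reports displayed protein per cell, so its fold change combines promoter-specific regulation with any general increase. In sensitized yeast, pheromone can give a three- to fourfold increase irrespective of promoter, even without FAR1. Like true induction, it is dose-dependent and needs Ste12.

**2. How can the group test the promoter?**

They should treat matched strains displaying the lipase from PGK1 and TDH3 promoters alongside theirs, keeping shmoos in the gates. After subtracting the signal of identically treated and stained nondisplaying cells, they divide by linear side scatter and compare treated with untreated values. The controls should give about one, or the correction is inadequate. They cross-check by dividing their raw fold change by the controls' raw fold change. Only a corrected value clearly above one suggests activation, which needs mRNA confirmation.

**3. Which figure describes enzyme loading?**

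The uncorrected threefold increase describes loading per cell, because the extra lipase is really there. Correction is needed for the claim about the promoter.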